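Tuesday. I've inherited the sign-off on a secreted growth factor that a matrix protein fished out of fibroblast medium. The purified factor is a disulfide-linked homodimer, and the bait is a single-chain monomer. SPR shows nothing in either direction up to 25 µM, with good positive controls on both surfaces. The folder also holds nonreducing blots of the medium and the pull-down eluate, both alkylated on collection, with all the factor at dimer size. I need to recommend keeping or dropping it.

Could the pull-down have offered a form that the chip lacked? That happens when bait captures loose subunits by a face that the purified dimer hides. Here, though, the factor was a covalent dimer in the medium, and the captured material was that same dimer. SPR therefore tested the relevant assembly. I have no reason to chase a monomer, and a pH pulse wouldn't break the disulfide anyway. With working controls, the ordinary reading stands. I'll recommend dropping it, noting that direct binding was undetectable over the range tested.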